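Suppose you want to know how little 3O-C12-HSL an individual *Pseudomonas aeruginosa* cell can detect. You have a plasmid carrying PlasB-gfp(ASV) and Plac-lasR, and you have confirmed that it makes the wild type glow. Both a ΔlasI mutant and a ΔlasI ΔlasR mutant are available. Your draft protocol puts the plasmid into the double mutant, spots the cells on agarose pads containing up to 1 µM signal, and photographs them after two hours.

Use the ΔlasI host, with its chromosomal lasR intact, unless you have shown that the plasmid complements a lasR deletion. Plac-lasR can supply no detectable receptor activity in this species, leaving the double mutant dark at every dose. The wild type makes its own LasR, so its glow cannot vouch for the cassette. Experience differs between laboratories, so test both reporter-carrying mutants with solvent and with 1 µM signal for about six hours.

Allow more time for imaging, too. GFP(ASV) can have a half-life of about six hours here, although that estimate rests on limited evidence. Fluorescence then takes hours to plateau and longer to reset, and early photographs miss slow responses to low doses. Follow uninduced exponential cells for at least six hours, and choose the endpoint from both low and high doses.

Finally, 1 µM may not saturate. Run a log-spaced pilot from about 1 nM to at least 10 µM with a solvent control, confirm a plateau, and sample densely around the observed midpoint. Report intensity, fraction ON and growth at each dose.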